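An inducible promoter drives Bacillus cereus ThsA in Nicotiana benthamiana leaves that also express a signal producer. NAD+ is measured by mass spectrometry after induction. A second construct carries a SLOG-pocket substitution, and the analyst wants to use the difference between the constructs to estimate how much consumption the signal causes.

At equal enzyme levels, write wild-type activity as B + S, its basal and signal-driven parts. An unresponsive mutant has its own basal activity, M. The difference is S + (B − M), which equals S only when M equals B. Because the SLOG domain apparently also restrains catalysis, pocket damage can push M well above B, masking S or reversing the sign. Therefore, induce both proteins without producer in the same host, confirm comparable abundance and measure NAD+. Deeper depletion by the mutant indicates autoactivity. Obtain the baseline from wild type with a catalytically dead producer.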